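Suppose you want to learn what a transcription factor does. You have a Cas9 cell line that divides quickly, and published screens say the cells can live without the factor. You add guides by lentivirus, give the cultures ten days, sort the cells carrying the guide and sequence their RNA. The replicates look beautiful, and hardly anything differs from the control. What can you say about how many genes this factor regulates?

You can say very little so far. Hundreds of genes might have moved on day 4 and returned to baseline by day 7. Remember that you sorted for the guide, and some of those cells still have a working gene. They may take over, or the true knockouts may adjust. A fitness screen can miss both, and more reads won't recover a response that has ended.

So go back and look earlier. Collect days 2, 3, 4, 5 and 7, each with its own control, and measure frameshifts or protein as you go. Use the first day on which separate guides reproducibly agree, before cells drop out. If you get one shot, pick day 4, or day 2 if the gene is essential. Expect modest changes, because the functional cells dilute the signal, and replicate generously.

I should warn you that the evidence is slim and not every lab sees this. Your own time course is how you find out. Until you have it, write "inconclusive" next to day 10.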